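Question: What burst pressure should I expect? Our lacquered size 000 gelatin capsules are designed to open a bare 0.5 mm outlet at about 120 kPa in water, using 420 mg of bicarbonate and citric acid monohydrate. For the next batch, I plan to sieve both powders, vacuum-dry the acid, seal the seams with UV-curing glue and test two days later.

Best answer: Seam leakage is the usual fear, but your glue takes care of that. I would look instead at the outlet, which sits in water the whole time its load is building. When a barrier weakens while waiting, it fails wherever the rising load meets its falling strength, so slower loading means a weaker failure.

Wet gelatin probably behaves this way. Little water crosses the lacquer, so the reaction relies partly on the acid's own crystal water, which you plan to remove. Expect late bursts at around 45 to 50 kPa, a loss of about 60%, even before any storage. You could easily blame the shells for that.

To keep the pressure for two days, leave the acid undried and dry the air. Mix 1.2 parts bicarbonate to one part monohydrate by mass, then fill and seal, all at 15–19% relative humidity. Heat-seal the capsules in foil pouches holding that same air. Store them at room temperature without desiccant, since cold and desiccant both embrittle shells. They should fire more slowly than fresh ones, but near your design pressure.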